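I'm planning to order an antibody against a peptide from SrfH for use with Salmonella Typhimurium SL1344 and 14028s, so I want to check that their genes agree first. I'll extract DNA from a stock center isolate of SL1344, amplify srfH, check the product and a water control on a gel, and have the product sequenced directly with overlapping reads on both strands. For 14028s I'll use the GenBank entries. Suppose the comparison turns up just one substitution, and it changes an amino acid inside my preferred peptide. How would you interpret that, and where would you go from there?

Direct sequencing reads the consensus of a huge pool of PCR molecules. Starting from ordinary amounts of genomic DNA, any polymerase error is confined to a tiny fraction of that pool, and a miscalled base is very unlikely to recur cleanly on the opposite strand. Could your one difference still be an artefact? With clean single peaks in both directions, a blank water control and 14028s entries that agree at that position, there is little room for that. These are separately derived strains, so a single substitution is unsurprising.

I would treat it as a real amino acid difference and choose another peptide. One residue can weaken antibody binding to a short epitope, which could make equal amounts of SrfH look unequal between your strains.

Align the two translated sequences and pick roughly 12 to 20 residues that are identical in both, hydrophilic and likely to be exposed. Search that stretch against the Salmonella proteome, particularly related effectors that share SrfH's N-terminal region, and order the antibody against a unique one.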